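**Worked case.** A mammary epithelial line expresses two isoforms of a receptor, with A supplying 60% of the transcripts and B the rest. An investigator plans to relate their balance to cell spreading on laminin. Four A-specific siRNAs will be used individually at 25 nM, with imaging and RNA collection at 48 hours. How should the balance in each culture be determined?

The quantity wanted is a ratio, and only its numerator is being deliberately changed. It is tempting to treat the denominator as constant. When both come from the same gene, however, disturbing one can move the other. Regulatory compensation has been suggested as the reason, without proof.

Suppose A falls to T = 0.30 of control. Taking B's level, S, as 1 gives a ratio shift of 0.30. The true shift would be 0.21 if S were 1.4, or 0.43 if S were 0.7. Cultures differing twofold in balance would be plotted at the same position, obscuring any relation to spreading.

B must therefore be measured for every siRNA. Isoforms lacking the target sequence often rise with one siRNA and fall with another, while generally staying nearer to control than the target does.

Run qPCR for A, B and a shared region in three independent transfections. Calculate each as 2^(−ΔΔCt) against a non-targeting control, using a further control transfection to estimate noise. Check that the shared region approximates 0.6T + 0.4S, which would be 0.74 or 0.46 in the examples above. Finally, plot spreading against T, S and T/S, keeping the siRNAs separate.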